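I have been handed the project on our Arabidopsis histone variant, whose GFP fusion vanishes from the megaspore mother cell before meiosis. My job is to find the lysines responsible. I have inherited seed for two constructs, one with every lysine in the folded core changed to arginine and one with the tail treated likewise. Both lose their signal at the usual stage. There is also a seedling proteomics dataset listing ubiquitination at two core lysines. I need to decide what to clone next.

A protein with many lysines replaced can vanish on time even when one of those replacements alone would make it persist. So I cannot cross off the core. The extra arginines might unsettle the fold or open another route to destruction. Evidence for such masking is thin and its cause unproven, but single mutants will test it here. More lines of the old construct would only repeat any bias.

The seedling data are my best lead, despite the different tissue. I will mutate each reported lysine alone, then both together, leaving the remaining core untouched. Expression should be inducible, since a stable variant could abort gametophytes.

Before interpreting any loss, I will compare brightness with wild type in younger ovules and neighboring somatic cells, including for the inherited constructs. If a mutant starts dim, its disappearance tells me little. Normal brightness still would not rule out masking.

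Then I will count the fraction of stage-matched cells retaining GFP in each independent line. If nothing persists, I will try small combinations that include tail lysines.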